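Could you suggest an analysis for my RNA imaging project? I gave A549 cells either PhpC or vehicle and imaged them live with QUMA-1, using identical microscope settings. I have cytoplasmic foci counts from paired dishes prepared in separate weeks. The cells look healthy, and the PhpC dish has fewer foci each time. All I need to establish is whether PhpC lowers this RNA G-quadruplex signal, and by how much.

Compare PhpC directly with vehicle. PhpC can unexpectedly add foci in pre-extracted, fixed cells stained with azMultiTASQ, where its action must be judged by how much it blunts a stabilizer's effect. You used QUMA-1 in living cells, and your dishes show no such increase.

For each week, divide the PhpC mean by the vehicle mean. Test the log ratios against zero, then report the percentage decrease as 100 × (1 − geometric mean ratio), with a confidence interval. A reliable decrease answers your question and is consistent with destabilization.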